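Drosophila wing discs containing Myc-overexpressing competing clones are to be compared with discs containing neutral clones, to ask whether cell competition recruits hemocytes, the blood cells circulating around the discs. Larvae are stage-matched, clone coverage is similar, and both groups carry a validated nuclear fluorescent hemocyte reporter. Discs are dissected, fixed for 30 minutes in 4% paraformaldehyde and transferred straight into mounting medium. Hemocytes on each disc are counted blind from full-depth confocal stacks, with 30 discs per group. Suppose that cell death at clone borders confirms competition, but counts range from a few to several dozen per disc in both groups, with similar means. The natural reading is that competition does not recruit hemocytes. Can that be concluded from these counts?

The comparison is well protected in several respects. Stage matching and similar clone coverage remove the obvious differences between groups, and border cell death shows that competition occurred. A validated nuclear reporter makes it unlikely that engulfed debris is counted as cells, while blind scoring of full stacks deals with observer bias and missed focal planes.

The handling is less neutral. Dissection opens the larva and bathes the disc in released hemolymph, whose hemocytes stick readily to exposed surfaces. Paraformaldehyde then does more than preserve the tissue, because it can also crosslink those cells in place. No rinse is described before fixation or mounting, so the count is likely to include both hemocytes associated with the disc in life and passengers acquired in the dish. The reporter marks them equally well.

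Identical handling should give both groups a similar background, but that does not make it harmless in a negative result. Counts from a few to several dozen suggest a standard deviation of perhaps ten. With 30 discs per group, the 95% interval on the difference would then be about five cells either way. Recruitment of three or four hemocytes to dying cells could be biologically substantial and still go undetected. The spread does not prove carryover, but it fits it, and nothing in the design excludes it. Whole-disc totals would also miss hemocytes already on the disc moving to clone borders.

These counts therefore argue against a large rise in total hemocytes, but they cannot establish that competition recruits none. I would repeat the comparison with a gentle, standardized rinse in fresh buffer before fixation to remove loose cells, and score the remaining hemocytes by their distance from clone borders in both groups. A tightly bounded absence of enrichment there would support the negative conclusion.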